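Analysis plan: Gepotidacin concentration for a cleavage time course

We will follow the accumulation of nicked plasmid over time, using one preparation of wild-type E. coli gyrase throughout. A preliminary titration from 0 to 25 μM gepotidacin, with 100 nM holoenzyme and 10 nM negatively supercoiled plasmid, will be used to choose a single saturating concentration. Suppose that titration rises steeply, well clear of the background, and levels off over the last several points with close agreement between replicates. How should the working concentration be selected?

We will fit the titration and use its midpoint and shape to choose a concentration on the flat upper portion. Nicked DNA will be plotted against drug concentration, with the drug-free lane defining the baseline. The CC50 will locate the rise, and the steepness will show how far above it we need to go. For a Hill fit with slope h, the fraction of the maximal drug-induced response at concentration c is c^h / (CC50^h + c^h). We will confirm from the measured points that adding more drug gives no appreciable increase.

Midpoints can mislead when a gyrase variant is being classified against wild type. A resistant variant can retain a normal CC50 with gepotidacin while cleaving far less DNA, so that decision requires a comparison of net plateaus. This experiment uses only wild-type enzyme with a strong, well-defined curve, and no sensitivity call is being made.

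The ordinary fit therefore answers our question. We will take a tested concentration comfortably within the level region and use it at every time point.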